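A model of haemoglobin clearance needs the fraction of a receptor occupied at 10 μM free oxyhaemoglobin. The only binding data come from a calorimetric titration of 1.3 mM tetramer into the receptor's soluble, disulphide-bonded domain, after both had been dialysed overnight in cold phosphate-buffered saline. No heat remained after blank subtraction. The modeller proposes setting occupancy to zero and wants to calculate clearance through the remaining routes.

Occupancy is [Hb]/(Kd + [Hb]), so negligible occupancy requires Kd far above 10 μM. Heat, however, comes only from molecules still able to bind. Millimolar oxyhaemoglobin left overnight without reductant can lose that ability, probably by oxidation, so this trace cannot bound Kd.

Dialysis with 1 mM β-mercaptoethanol would risk the receptor's disulphides. Instead, gel-filter fresh proteins into one buffer, promptly titrate 600–800 μM receptor into 20–40 μM haemoglobin, and subtract a receptor-into-buffer blank. If binding appears, calculate occupancy from that Kd, keeping concentration units consistent.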